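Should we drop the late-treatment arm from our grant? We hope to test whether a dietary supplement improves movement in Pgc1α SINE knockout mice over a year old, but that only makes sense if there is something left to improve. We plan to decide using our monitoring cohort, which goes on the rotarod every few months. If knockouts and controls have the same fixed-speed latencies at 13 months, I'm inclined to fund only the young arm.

The usual move is to take equal latencies as meaning there is nothing to treat, but that could cost you a worthwhile arm. At this age, knockouts with rod experience hold their own against equally practised controls at every fixed speed and are nevertheless impaired on an unfamiliar reversing rod.

Give your monitoring cohort two runs at 10 rpm, reversing about every 15 seconds and stopping at 5 minutes. In the application, put their testing history next to the fixed-speed data. If the knockouts come off the reversing rod sooner, keep the late arm.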